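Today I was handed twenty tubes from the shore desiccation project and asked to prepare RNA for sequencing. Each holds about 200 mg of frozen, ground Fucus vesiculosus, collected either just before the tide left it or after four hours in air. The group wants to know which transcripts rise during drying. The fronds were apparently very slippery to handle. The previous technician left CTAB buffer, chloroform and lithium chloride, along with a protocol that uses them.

Is there any reason to change it? There would be if this were an agar-producing red, where CTAB sacrifices most of the RNA that quick guanidine lysis and a silica column would recover. But Fucus is a brown seaweed. Its abundant phenolics and viscous alginate are the likely reason columns struggle with such tissue, and this is where CTAB earns its extra time. I'll follow the existing protocol, extracting with chloroform without phenol and precipitating with lithium chloride. After the routine triplicate check of yield and integrity, I'll process the set and treat it with DNase.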